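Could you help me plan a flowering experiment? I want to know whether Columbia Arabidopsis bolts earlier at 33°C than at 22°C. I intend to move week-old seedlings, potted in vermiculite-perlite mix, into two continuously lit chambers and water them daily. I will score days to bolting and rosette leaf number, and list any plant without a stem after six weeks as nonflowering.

Your scores depend on the plants continuing to grow, so set the hot chamber to at least 80% relative humidity. Columbia seedlings need roughly that for prolonged growth above about 32°C, although the support is anecdotal and the benefit to older plants is unsettled. In ordinary air, “nonflowering” could simply mean stalled, without showing that 33°C prevents flowering. If humidifying is costly, first compare ordinary conditions, sub-irrigation and humid air on a few plants for six weeks at 33°C, counting new leaves. Score flowering under the simplest condition that keeps them growing well.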